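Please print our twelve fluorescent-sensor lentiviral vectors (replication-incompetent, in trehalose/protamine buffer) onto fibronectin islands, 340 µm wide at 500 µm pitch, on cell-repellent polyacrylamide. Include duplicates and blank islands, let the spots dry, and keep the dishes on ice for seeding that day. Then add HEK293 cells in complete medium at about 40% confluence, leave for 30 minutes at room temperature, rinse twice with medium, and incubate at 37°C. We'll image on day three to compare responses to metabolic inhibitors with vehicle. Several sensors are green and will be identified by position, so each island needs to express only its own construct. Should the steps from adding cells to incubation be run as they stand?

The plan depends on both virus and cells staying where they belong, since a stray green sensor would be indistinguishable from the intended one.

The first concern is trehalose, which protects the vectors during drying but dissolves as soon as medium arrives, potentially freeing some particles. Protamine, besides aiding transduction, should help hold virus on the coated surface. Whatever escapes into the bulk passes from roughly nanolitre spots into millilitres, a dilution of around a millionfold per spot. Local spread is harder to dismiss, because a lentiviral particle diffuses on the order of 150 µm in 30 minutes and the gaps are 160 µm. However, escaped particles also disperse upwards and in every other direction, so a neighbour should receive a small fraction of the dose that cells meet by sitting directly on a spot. That argument assumes still liquid, however, so the next question is what the two rinses move. Each drives medium along a surface carrying twelve concentrated vectors and HEK293 cells that have had only 30 minutes to grip. Anything dislodged, whether virus or a cell coated with it, could cross a 160 µm gap almost instantly. The intended benefit is removal of unattached cells, but the polyacrylamide already prevents them from growing between islands.

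Rinsing could thus either clear stray material or spread it, and no calculation from these facts gives the balance. Limited experimental evidence suggests the answer: rinsing after attachment tends to increase cross-contamination, as does rinsing before seeding, while undisturbed dishes show little. The observation is qualitative, and transport of loosened virus or cells is only a possible explanation. It is still enough to set the default when a misplaced green sensor cannot be recognised.

The steps should be changed by omitting both rinses. Add the cells gently to the unrinsed array, leave it still for 30 minutes at room temperature, and carry it smoothly to 37°C in the same medium. On day three, count fluorescent cells on the blank islands to confirm that expression has stayed local.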